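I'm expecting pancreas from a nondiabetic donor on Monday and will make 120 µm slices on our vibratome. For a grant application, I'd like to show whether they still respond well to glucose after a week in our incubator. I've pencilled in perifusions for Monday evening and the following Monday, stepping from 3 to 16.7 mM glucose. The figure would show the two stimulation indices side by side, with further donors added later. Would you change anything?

Move the first perifusion to Tuesday, 24 hours after cutting. Slices give a lower index on the day they're made than after a day in culture. With Monday evening as your reference, the week-old slices could appear to have held steady or improved even if they had slipped from their rested level.

Put all the slices into culture on Monday, apart from any you want to stain or fix as a record of starting condition. On Tuesday, give the baseline set 60–90 minutes in Krebs buffer with 3 mM glucose at 37 °C, flush for 90 minutes, and run your glucose step. Repeat that routine exactly the next Monday. Don't count on the wash to rescue an evening run, as it doesn't seem to do the job of the rest.

In the figure, connect each donor's two values, because people vary considerably. Add panels for absolute basal and stimulated insulin so reviewers can see which one moved. Label the first point "24 hours after slicing" and change your booking to Tuesday.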